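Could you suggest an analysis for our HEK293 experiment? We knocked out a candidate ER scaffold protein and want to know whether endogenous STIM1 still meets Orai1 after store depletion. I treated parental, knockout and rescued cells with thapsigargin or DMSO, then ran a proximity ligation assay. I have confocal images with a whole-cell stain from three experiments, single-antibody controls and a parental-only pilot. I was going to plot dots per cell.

Let the parental pilot decide what you plot. Store depletion clusters these proteins, and spots can grow without multiplying, so dots per cell could miss the response. Some labs see counts rise and others do not, for untested reasons, so check your own cells.

1. Confirm that images are unsaturated and that compared samples were amplified together for equal times.
2. Outline cells from the whole-cell stain and subtract background.
3. Set one threshold per experiment from the single-antibody controls, making sure DMSO spots survive.
4. Run Fiji's Analyze Particles with a minimum size for noise. Leave out watershed, circularity filters and tight upper limits, which split or discard enlarged spots.
5. Export count, total area and integrated intensity per cell. Divide total area by count for mean spot area.
6. Before analysing the knockout, commit to the measure that most reproducibly separates thapsigargin from DMSO in parental cells.

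Then compare the thapsigargin-induced change between lines across your three experiments. Check that area and intensity agree, that modest threshold changes preserve the conclusion, and that it fits calcium entry measurements.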